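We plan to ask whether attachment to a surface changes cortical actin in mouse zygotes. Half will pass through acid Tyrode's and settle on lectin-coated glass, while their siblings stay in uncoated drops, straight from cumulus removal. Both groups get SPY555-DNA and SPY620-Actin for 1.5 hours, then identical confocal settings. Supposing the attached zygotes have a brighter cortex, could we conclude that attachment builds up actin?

Your groups differ in how they are prepared for labeling, as well as in the treatment you care about. Brightness reflects how well a specimen takes a stain, along with how much target it holds, so any unshared preparation step can pass for biology.

For you, that step is the acid Tyrode's, which strips the zona from the attached group alone. The zona is porous and the dyes are small, yet removing it is reported to strengthen their labeling greatly. This is one laboratory's qualitative observation, and nobody knows whether the missing coat or the acid is responsible. Still, it predicts your supposed result even if attachment does nothing, so you couldn't draw that conclusion.

Remove the zona from both groups before staining. Watch the zygotes in the acid, retrieve them as soon as it dissolves, and wash gently through several KSOM drops. Stain them together in 500 µL KSOM with SPY555-DNA at 1:1,000 and SPY620-Actin at 1:2,000, without oil, and only then divide them between coated and non-adhesive surfaces. Choose the shared exposure on zona-free zygotes, leaving headroom in the brighter group, because settings from intact ones may saturate the cortex you want to measure.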